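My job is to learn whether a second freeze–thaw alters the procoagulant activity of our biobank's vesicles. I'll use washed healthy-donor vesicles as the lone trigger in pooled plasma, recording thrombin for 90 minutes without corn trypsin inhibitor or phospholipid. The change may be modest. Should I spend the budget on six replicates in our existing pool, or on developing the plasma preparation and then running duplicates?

Every sample here is a weak stimulus entering a medium that actively damps it. Under those conditions responses are noisy, and they can also outlast the observation. Replication averages noise, but it can't supply an ending that was never recorded.

The damping comes from the pool's tissue factor pathway inhibitor, TFPI. With healthy vesicles, most curves may not regain baseline. I'd have no endogenous thrombin potential, inflated peaks, and late lag times varying by something like 40%. I could easily declare refreezing harmless because I couldn't see its effect.

The money goes on the plasma, then. Skipping the two additives only gets me partway, and TFPI has to be blocked. I'll collect a new pool in low-contact-activation citrate tubes, first tube discarded, and spin it twice. Thawed aliquots, including those for calibrators, get inhibitory anti-TFPI antibodies for 15 minutes at 37°C, titrated from 100 µg/mL. Before using any biobank material, I want flat antibody-treated blanks, finished curves from healthy vesicles, and duplicate peaks varying by roughly 6%.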